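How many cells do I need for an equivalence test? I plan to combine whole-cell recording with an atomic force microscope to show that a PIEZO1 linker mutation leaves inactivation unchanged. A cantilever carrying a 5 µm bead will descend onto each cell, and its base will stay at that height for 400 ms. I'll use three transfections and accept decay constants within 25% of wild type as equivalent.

Best answer: Before calculating power, look at what stays constant. You are setting a height above a material that flows under load, so the force can sag throughout the measurement. A response that follows the sag may look much the same whatever its intrinsic kinetics. Replication only makes that biased estimate more precise.

Your cantilever will unload as the cell gives way, and channels may deactivate in both groups. You could then establish equivalence for a mutant that inactivates badly. With glass probes, such PIEZO1 mutants can show wild-type time constants, probably for this reason. Some labs see it more than others, and a flexible cantilever may behave differently, so inspect your deflection trace. Force falling on the timescale of the current would support the suspicion.

Base the sample size on a cell-attached pressure-clamp pilot of both constructs. At −60 mV in a high-potassium bath, apply 500 ms steps to about −80 mmHg. For each patch, average peak divided by final current at three near-saturating pressures. Also obtain availability, which is the −60 mmHg peak immediately after 500 ms at −20 mmHg divided by the rested peak. Set equivalence margins for both beforehand, calculate numbers from the pilot variances, and require both to pass before calling inactivation unchanged under stretch.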